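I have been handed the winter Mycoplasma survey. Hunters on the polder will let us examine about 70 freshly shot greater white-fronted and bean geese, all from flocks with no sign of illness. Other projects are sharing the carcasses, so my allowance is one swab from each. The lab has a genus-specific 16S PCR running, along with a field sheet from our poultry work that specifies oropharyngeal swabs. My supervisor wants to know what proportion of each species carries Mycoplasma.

First I must change the field sheet to say cloaca. Goose mycoplasmas favour the cloaca and reproductive tract, even in healthy wild birds. Following the poultry routine could cost me something like nine in ten detectable carriers, and broad primers cannot amplify DNA that I never collected.

I will insert a sterile synthetic swab 1–2 cm into the vent and turn it against the lining. It goes into PCR-compatible medium, stays cool, and reaches −20 °C or below that day. The 16S screen needs an internal amplification control because faeces can inhibit it.

Positives get the M. anserisalpingitidis assay first, then those for M. anseris, M. anatis and M. cloacale. I will sequence 16S from any left unnamed and confirm a few M. anserisalpingitidis calls by partial rpoB sequencing. My table will give positives over birds tested, by host and site.

The evidence for the site difference is limited, so I will ask for both swabs from some carcasses and count those positive at only one site.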